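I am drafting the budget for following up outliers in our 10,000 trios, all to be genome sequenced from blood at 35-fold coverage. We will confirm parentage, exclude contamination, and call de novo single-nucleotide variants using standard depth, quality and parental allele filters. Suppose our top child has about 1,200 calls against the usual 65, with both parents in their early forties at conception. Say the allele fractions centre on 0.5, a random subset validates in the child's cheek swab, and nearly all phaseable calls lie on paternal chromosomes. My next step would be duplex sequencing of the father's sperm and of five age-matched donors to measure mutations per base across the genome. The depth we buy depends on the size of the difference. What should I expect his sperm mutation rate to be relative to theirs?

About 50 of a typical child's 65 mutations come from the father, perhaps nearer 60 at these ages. Reaching 1,200 would take about twenty times that contribution, so I want to be sure what a call establishes. The cheek swab, allele fractions and phasing show that the child carries these variants on paternal chromosomes. Any variant inherited from him would pass the same tests. They count as new only because his blood reads lack them.

Could his blood lack something his germline has? A dominant blood clone with a deletion or copy-neutral loss would hide one haplotype across a region. If the child received that haplotype, some megabases of ordinary variation could supply the whole excess, with enough paternal reads left to satisfy the filters. Limited experimental evidence suggests this is a common cause of the most extreme counts, which is something the arithmetic alone cannot tell you.

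His sperm rate is therefore probably normal, with a ratio near one. Map the existing calls first, and check whether they cluster where his blood has lost heterozygosity. Release money for duplex sequencing only if a large, dispersed excess survives the removal of any such region.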